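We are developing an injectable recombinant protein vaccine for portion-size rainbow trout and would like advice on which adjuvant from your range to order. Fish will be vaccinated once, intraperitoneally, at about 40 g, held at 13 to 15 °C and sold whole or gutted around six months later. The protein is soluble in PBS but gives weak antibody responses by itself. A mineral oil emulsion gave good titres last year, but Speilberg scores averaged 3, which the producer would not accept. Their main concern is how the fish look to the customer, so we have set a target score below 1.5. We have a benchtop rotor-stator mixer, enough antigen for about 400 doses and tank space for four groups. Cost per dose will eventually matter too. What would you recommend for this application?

I would start with a non-mineral water-in-oil adjuvant such as Seppic's Montanide ISA 763 A VG. A weak soluble antigen given once usually needs a depot, and metabolisable oils are generally milder than mineral oil, although a score below 1.5 needs confirming in your fish.

Use 70 parts adjuvant to 30 parts aqueous antigen by weight, following the supplier's protocol for your mixer and avoiding overheating. Practise with PBS first, checking that a drop stays intact in water and the emulsion holds overnight.

For the four groups, I would use PBS, the emulsion at 0.1 ml, the emulsion at 0.05 ml, and a water-based adjuvant such as Montanide IMS 1312 VG, keeping antigen per vaccinated fish constant. The smaller emulsion dose is my best bet, since it should reduce both lesions and cost. The aqueous option is your fallback if oil leaves marks, though immunity may be shorter and oil-free injections can leave pigment too. Eighty fish per group uses 240 doses, leaving enough for mixing losses.

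Measure titres and side effects at six weeks, twelve weeks and harvest, look for swollen abdomens at about three weeks, and confirm protection by challenge before scaling up.

Speilberg mainly reflects adhesions and only counts pigment at grades 5 and 6. Trout can develop pigment without adhesions, so a fish can meet your target and still look unacceptable. Score each from 0 (none) to 3 (extensive), checking the fat beneath the injection site, and agree a pigment limit too. Record nodules, fluid and vaccine residue separately, and have the producer grade coded fish, both whole and gutted, before you choose.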